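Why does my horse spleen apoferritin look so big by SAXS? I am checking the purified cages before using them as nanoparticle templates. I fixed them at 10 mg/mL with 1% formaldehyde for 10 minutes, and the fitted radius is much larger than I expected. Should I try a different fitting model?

Suspect the fixation before the model. That cell-strength dose can aggregate purified protein within your 10 minutes, exaggerating its size. Remake the sample with fresh BS³, which normally leaves curves essentially unaltered at 1-10 mM for up to an hour. Try 1 mM for 30 minutes in amine-free buffer, then quench with 50 mM Tris, pH 8. If you only have formaldehyde, use 0.1% and stop by 20 minutes. These doses are established for few proteins, so measure unfixed cages too, and reject any treatment that increases low-angle intensity.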